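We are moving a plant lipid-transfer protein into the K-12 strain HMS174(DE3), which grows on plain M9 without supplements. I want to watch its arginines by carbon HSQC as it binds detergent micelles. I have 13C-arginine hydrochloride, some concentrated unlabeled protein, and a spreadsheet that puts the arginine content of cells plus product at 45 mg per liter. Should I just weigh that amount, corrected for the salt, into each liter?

**Best answer:** I would expect that to label poorly. In BL21(DE3), the dose response is S-shaped, with little incorporation up to around 40 mg/L and over 85% only at about 80–120 mg/L. Spreadsheets like yours come out too low even though arginine suppresses its own synthesis and M9 provides glucose and ammonium.

Findings differ among labs, and your strain may have another threshold, so measure it. Set up small cultures at 40, 60, 80, 120 and 160 mg/L of free arginine, weighing 1.2 times as much hydrochloride. Feed at OD600 0.6, wait 30 minutes, then induce for three hours at 37 °C.

For each purified sample, divide the HSQC peak heights by those of your unlabeled protein. Call the arginine Cδ–Hδ ratio R and the average methyl ratio s. Incorporation is roughly 0.011 × R/s, averaged over arginines with clear reference peaks. Fit a sigmoid against dose and use the lowest concentration on its plateau. If you cannot afford that at full scale, cut the volume and hold the concentration.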